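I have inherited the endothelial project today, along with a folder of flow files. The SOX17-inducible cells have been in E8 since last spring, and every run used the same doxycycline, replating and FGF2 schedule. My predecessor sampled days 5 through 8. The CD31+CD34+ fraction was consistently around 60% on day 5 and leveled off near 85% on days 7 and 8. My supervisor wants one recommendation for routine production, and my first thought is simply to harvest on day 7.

Purity after SOX17 and FGF2 treatment can depend on what the stem cells were fed before induction. If these had come straight from mTeSR1 and stayed near 60%, I would try several passages in albumin-free E8 before touching the doses, although the evidence for that is narrow. But ours have had months in E8, so there is no adaptation left to do. I can read the early 60% as conversion still under way. I will keep the medium, recommend day 7, and confirm CD31/CD34 co-staining on my first batch.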